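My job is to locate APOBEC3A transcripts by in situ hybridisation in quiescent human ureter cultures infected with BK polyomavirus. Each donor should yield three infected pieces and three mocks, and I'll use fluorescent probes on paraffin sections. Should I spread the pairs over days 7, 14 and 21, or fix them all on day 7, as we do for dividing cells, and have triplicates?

Triplicates appeal to me, but they stake everything on a date that suits faster cells. Anything with a long run-up reads as zero if I stop during it, however many replicates agree. I remember that some mutant enzymes that burst bacteria seem inert in a short assay, yet clear the suspension when given a few hours.

Day 7 could be my short assay, and I'd report no induction in tissue that had yet to begin.

For protein, the delay is known. Intact urothelium can stain widely for large T antigen and VP1 on day 14 and barely at all for APOBEC3. That signal comes with late cell damage, mostly in virus-negative neighbours of extruding cells, which is why immunostaining calls for about day 21. Transcripts could rise earlier or fade sooner, so for my probes I can only suspect a lag.

I'll spread the harvests, which should reveal the window, and include a positive control probe. On adjacent sections I'll stain for VP1 and APOBEC3 protein. I won't believe a negative until the series has reached active extrusion and I've examined the cells surrounding those sites.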